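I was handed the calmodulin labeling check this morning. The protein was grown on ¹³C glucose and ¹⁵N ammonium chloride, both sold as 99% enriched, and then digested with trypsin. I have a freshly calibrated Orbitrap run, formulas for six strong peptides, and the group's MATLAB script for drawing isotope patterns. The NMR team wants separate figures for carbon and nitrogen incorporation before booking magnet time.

First I need accurate simulated masses, so I will use emass, which calculates centroids directly. Our script calls isotopicdist, and merely raising its abundances to about 99% can put peptide peaks over 5 ppm off, and intact proteins over 15 ppm. I could easily blame that on the Orbitrap.

The evidence for those sizes is thin, so I will test both programs instead of subtracting an offset. At 100% labeling, the answer must lie well within 1 ppm of the unlabeled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen.

Why be so strict? Less carbon label and more nitrogen label can give almost the same envelope, and their isotope shifts differ by only 6.3 mDa. Loosening the match would let wrong pairs fit.

I will therefore scan both enrichments down to steps of 0.1 percentage point, scale the patterns to 100, and match within 1 ppm, counting missing observed peaks as zero. I want a compact minimum in root-mean-square intensity error, below about 10 and away from the grid edges, especially for the largest peptides.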